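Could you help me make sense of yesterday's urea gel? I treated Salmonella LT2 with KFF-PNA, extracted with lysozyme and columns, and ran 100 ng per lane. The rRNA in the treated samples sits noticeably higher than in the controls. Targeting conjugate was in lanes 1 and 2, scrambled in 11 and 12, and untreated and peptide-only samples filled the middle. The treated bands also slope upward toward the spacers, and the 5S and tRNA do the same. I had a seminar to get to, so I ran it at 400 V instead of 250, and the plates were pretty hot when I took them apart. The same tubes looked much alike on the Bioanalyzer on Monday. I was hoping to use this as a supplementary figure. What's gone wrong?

Your gel almost certainly smiled from overheating. At 400 V the centre gets hotter than the edges and runs faster, and all your conjugate samples were in the slow outside lanes. The slope toward the spacers, the same effect on 5S and tRNA, and the matching Bioanalyzer traces all suggest the RNA is fine.

You'll need to rerun it for the figure, but the same tubes will do:

1. Alternate treated and control samples in the central lanes. Put the same untreated RNA in one central and one outer lane to reveal any position effect.
2. Load 100 ng in equal volumes after heating in formamide dye, and fill empty wells with loading buffer. Flush out the urea just before loading.
3. Pre-run for 20 to 30 minutes in fresh TBE, then run at your usual 250 V. If the dye front starts to curve, turn it down. An aluminium plate clamped to the glass helps spread the heat, if your rig allows it.

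I'd expect the bands to line up. If treated RNA still runs high beside its control, suspect bound conjugate, and try proteinase K followed by phenol extraction on an aliquot. If the figure only needs to show intact RNA, Monday's Bioanalyzer traces already do that job.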